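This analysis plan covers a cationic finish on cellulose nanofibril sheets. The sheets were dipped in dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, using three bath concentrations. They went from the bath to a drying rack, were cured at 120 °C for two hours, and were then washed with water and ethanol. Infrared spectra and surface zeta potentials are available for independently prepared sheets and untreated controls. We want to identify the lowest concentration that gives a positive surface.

These data arise from silane that is carried out of the bath on each sheet, concentrates as the solvent evaporates, and condenses during heating. The measurements describe whatever remains after the final washes.

An acidic bath becomes a problem when fibrils are washed before drying and curing. The silane, probably still uncondensed, can then be lost almost entirely, which calls for a day of reaction near pH 8. Our sheets were cured before their first wash, so that route of loss is absent. We will keep the conventional pH 4 treatment and analyze it as usual.

1. We will correct each spectrum's baseline, normalize it to a cellulose band, and compare alkyl absorption near 2850 and 1467 cm⁻¹ with the controls.
2. We will calculate mean zeta potentials and confidence intervals at matched pH and ionic strength, treating each sheet as one replicate.
3. We will select the lowest concentration with added alkyl absorption and an interval wholly above zero, or report that none qualifies.

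We will describe the silane as retained, because these measurements cannot establish covalent grafting.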